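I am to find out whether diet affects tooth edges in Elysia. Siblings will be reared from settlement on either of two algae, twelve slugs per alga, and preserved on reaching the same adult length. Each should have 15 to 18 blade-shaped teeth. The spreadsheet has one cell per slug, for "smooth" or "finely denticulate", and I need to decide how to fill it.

The obvious objection is that the better food makes bigger slugs, but preserving them at equal length takes care of that.

That single cell bothers me more, because it condenses a whole series of parts. If members of a series disagree, a small sample turns differences within individuals into apparent differences between them. Were I to read just the active tooth, two slugs with the same mixture could land in opposite categories. I would undercount the animals that make denticles, and might announce that one alga abolishes them.

And Elysia teeth can disagree. One radula can hold both kinds, with denticles on an old descending tooth and none on the active one. The evidence is slight and the reason unknown, so I can't assume that unused teeth are a safe sample either.

I'll lay each radula on its side and take scanning electron micrographs along every accessible, fully formed edge in both limbs, tilting before I accept "smooth". The spreadsheet gets a row per tooth, with its position counted from the active tooth, and "unscorable" for obscured or broken edges. Then I'll compare diets using denticulate teeth out of scorable teeth for each limb, keeping the slug as the replicate and reporting mixed radulae as a result.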